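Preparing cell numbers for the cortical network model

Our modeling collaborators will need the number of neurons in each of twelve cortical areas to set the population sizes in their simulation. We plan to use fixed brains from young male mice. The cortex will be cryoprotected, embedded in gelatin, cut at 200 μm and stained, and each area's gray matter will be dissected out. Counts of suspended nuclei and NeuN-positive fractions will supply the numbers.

Areas prepared this way sum to roughly a quarter to a third fewer cells than the opposite cortex dissected whole, so the model could inherit undersized populations.

1. Leave one hemisphere per mouse unsectioned and count its cortex whole. This gives each animal its own reference.
2. Match outer boundaries and white matter handling between sides, since extra reference tissue would look like loss.
3. In a few pairs, separately count the sectioned side's white matter and trimmings within the intact outline, then add them to the areas. This shows whether the gap reflects what was included.
4. If there was no gap, change nothing. If it closes, correct only for missed gray matter, as full scaling would inflate the populations.
5. If a consistent gap remains, try F = intact total / summed cells from matching sectioned tissue. Multiply each area's neuron count by its animal's F before averaging. This workable but unvalidated adjustment assumes symmetric hemispheres and proportionally equal losses across areas and cell types.
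6. Send the modelers the final numbers together with the raw counts and any factors.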